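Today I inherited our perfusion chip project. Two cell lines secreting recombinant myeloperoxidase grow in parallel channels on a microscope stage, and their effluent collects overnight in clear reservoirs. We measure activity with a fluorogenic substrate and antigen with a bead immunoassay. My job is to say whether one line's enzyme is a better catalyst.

A quick ratio could pass off unequal peroxide damage as a catalytic difference. Cells and lit medium produce peroxide, leaving permanently inactive enzyme that still registers as antigen. I will therefore shade the system and put catalase in the feed, renewed daily, as well as the reservoirs. Having no established dose for chips, I will titrate from 0.5 µM until both lines' ratios plateau, keeping untreated channels alongside. Before adding substrate, I must immunocapture the myeloperoxidase and wash off the catalase, which would consume the assay's peroxide. Any gap that protection closes reflects exposure.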